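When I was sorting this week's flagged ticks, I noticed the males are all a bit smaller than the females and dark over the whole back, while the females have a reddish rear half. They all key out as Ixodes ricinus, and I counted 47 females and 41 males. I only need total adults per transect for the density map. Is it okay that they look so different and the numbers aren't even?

Yes, both are normal. Male Ixodes ricinus are smaller, and their dark, hard shield, the scutum, covers the whole back. In females it covers only the front, leaving the reddish body free to expand during feeding. A split of 47 to 41 is well within chance for an even sex ratio.

Add the sexes together for each transect, making 88 adults overall, and divide each transect's count by the area flagged for your map. Keep transects with no adults in as zeros, and hang on to the sex counts since you already have them.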